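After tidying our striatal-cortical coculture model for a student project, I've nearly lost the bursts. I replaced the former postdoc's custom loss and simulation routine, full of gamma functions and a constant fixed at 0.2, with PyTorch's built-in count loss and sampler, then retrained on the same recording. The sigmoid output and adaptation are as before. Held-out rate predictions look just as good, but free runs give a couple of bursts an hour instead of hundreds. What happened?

You almost certainly replaced a negative binomial model with a Poisson one. The gamma functions would have been its likelihood, and 0.2 its fixed dispersion parameter. Retraining under Poisson probably gave you couplings that no longer sustain a burst. Held-out rate predictions hide this because the recorded history supplies the drive.

With a sigmoid output, a negative binomial fit can learn excitation strong enough to hold a high state. Its extra noise falls mostly inside bursts and seems mainly to end them: large counts add little near saturation, while runs of zeros can collapse the activity. So expect to need the old loss back as well as the sampler.

I'd restore it in this order:

1. Check what 0.2 meant in the old code. If it is the shape r, the variance is mu + mu²/0.2. If it is alpha in mu + alpha × mu², then r is 5. A term like lgamma(y + 0.2) indicates the first, and lgamma(y + 1/0.2) the second. If the shape depends on the mean, copy that formula.
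2. Restore the sampler. Use torch.distributions.NegativeBinomial with total_count=r and logits=log(mu) - log(r), keeping mu slightly above zero. Check the mean and variance of a large batch of draws, because PyTorch's probability convention is the reverse of NumPy's and SciPy's.
3. Retrain using the negative log_prob of that same distribution, so loss and sampler agree.
4. Simulate an hour with several seeds and compare burst rate, duration and intervals with the recording.

To check this explanation for your coculture, run the old weights with Poisson sampling. Bursts that stay frequent, and probably last longer, point to the retraining.

If the bursts stay missing, run the old weights through both simulation routines, using negative binomial sampling in each. A difference there points to something else lost in tidying, such as the sigmoid's maximum rate, a bin width factor, or feeding back expected counts instead of sampled ones. If both burst, look at training: PoissonNLLLoss assumes log rates by default, so check what you passed it. The postdoc's routines remain a sound fallback meanwhile.

For the student, give the constant a descriptive name and add a test on free-running burst rate and duration, since prediction scores alone would let this through again.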